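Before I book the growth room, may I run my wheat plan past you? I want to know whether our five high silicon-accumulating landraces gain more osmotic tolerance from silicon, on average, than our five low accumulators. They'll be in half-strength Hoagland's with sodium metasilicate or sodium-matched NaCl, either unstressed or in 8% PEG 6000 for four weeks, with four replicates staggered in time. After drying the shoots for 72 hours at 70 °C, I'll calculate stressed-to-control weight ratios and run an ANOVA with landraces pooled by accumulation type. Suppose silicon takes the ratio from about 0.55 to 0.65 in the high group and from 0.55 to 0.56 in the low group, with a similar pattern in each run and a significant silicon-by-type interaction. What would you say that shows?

My first thought is about what pooling might conceal. The low group's flat response could combine landraces that benefit with others that are harmed, and the high group's gain could be unevenly shared. That would matter if you wanted to say that every high accumulator responds, or that no low accumulator does. But you are asking about the averages of these two sets of five, and opposing responses properly belong in those averages. Pooling has also evidently not hidden the contrast, which recurs in each run. I'd plot the individual landraces, without treating their variation as an objection.

I also wonder about the alkalinity of metasilicate, since NaCl matches its sodium but not its effect on pH. I'd bring all the solutions to the same pH after adding it, as is usual in hydroponics. Could a residual effect raise the ratio by shrinking the unstressed plants? Their weight would have to fall by about 15%, with no fall under PEG, and in the high accumulators alone. Both types receive the same solutions, and any proportional growth penalty shared by stressed and unstressed plants cancels in the ratio, so I think that is unlikely. Your raw dry weights would show it directly.

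I'd read the result as showing that silicon improves osmotic tolerance more, on average, in your five high accumulators than in your five low accumulators. The high group goes from retaining 55% to 65% of its control shoot weight, while the low group gains about one percentage point, a difference in benefit of about nine points. The silicon-by-type interaction on the ratios tests exactly that comparison. I'd state it for these landraces under four weeks of 8% PEG, with accumulation type associated with the size of the benefit, and go ahead and book the room.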